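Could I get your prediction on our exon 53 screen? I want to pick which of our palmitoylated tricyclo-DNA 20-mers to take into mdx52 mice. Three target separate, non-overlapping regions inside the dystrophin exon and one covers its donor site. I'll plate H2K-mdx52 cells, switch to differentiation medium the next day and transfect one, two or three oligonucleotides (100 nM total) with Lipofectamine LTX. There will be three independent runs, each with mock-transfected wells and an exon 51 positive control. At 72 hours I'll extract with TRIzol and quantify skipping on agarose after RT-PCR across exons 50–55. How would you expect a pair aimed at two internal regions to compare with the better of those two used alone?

I start with the trade that the pair makes: each oligonucleotide drops from 100 to 50 nM, but two regions get covered. If they acted independently and responded proportionally to dose, the pair would land between the two singles. For the pair to win, either the singles must be near their plateau or blocking two sites must do more than the sum of blocking each.

Both seem plausible to me. Exon 53 is fairly long, at 212 nucleotides, and exon recognition usually draws on several partly redundant enhancers. A 20-mer masks about a tenth of it, so even a fully occupied site may leave enough signals for inclusion. Covering a second region removes that backup. Your oligonucleotides do not overlap, so they can bind the same transcript, and with lipofection and high-affinity chemistry, halving the dose probably costs much less than half the occupancy.

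Could a difference just be a quirk of palmitoylated tricyclo-DNA? The chemistry, length and total dose are matched, so general effects on uptake or toxicity should be similar. It would take something sequence-specific, such as the partners annealing to one another, which is unlikely and easy to check from their sequences.

I also wonder about the gel, since the skipped product is 212 bases shorter and may amplify preferentially, while escape from nonsense-mediated decay enriches its template. Those effects can inflate the percentages, but should preserve the ranking.

I would expect the internal pair to give clearly more skipping than the better single, possibly severalfold if the singles produce only faint bands. Weak singles alongside a good exon 51 control would point to a resistant exon, so I would not discard an oligonucleotide on its solo performance. Take forward the best combination after confirming the exon 51–54 junction by sequencing, without treating its gel percentage as a forecast of protein in mice.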